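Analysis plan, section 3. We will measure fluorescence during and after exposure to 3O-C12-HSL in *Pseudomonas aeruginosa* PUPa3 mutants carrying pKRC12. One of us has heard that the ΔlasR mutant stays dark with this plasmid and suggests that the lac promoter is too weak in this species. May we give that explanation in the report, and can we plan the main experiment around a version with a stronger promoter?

We can state the effect, but we will offer weak promoter activity only as a possibility. In PUPa3, the plasmid's Plac-lasR cassette provides no detectable receptor activity, so fluorescence depends on chromosomal lasR. A damaged cassette would look the same. Findings also vary among laboratories, and Plac-lasR does complement some clinical lasR mutants, so our claim will cover only the strain and stock we check.

That check will follow fluorescence and OD for at least six hours in ΔlasI and ΔlasR hosts, each given signal or solvent. If only ΔlasI responds and a later aim requires the lasR deletion, we will sequence the cassette and then try a promoter validated in PUPa3.

A log-spaced pilot from 1 nM to at least 10 µM will establish the plateau before we fit a midpoint. Because GFP(ASV) fluorescence lingers for hours in this strain, recovery will be timed directly after washing out a low and a high dose.

The primary analysis will use the existing plasmid in ΔlasI cells with chromosomal lasR intact.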